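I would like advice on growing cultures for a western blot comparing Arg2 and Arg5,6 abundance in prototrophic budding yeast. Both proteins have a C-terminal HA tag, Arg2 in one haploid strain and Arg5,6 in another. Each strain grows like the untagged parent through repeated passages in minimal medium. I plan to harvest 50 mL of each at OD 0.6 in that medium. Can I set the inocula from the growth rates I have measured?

The usual approach is to trust the growth of single-tagged strains, and its flaw appears when that growth is used to vouch for a cell carrying both tags. C-terminal tags on Arg2 and Arg5,6 can then cause arginine auxotrophy, although cleavage should leave the kinase that binds Arg2 untagged. Known contacts cannot clear such a combination, and the vulnerable pair can vary with genotype.

Your tags are in separate strains, so no enzyme assembly contains both. You have also measured the very strains you will harvest, in the medium you will use. Go ahead with those rates.

Set the starting OD to 0.6 / 2^(t / d), where t is the time until harvest and d is the measured doubling time. Five doublings, for example, call for a starting OD of about 0.02. Inoculate from exponentially growing minimal cultures, harvest biological replicates at matching density, and normalise the HA signal to total protein. Include the untagged parent as an antibody control, and expect the mature tagged Arg5,6 product to run at the size of the reductase plus its tag.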